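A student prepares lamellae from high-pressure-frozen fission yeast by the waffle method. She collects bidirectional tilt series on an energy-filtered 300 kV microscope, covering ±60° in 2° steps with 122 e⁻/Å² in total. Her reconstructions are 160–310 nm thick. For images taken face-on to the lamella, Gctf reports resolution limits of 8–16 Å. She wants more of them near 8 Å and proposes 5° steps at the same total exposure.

**What will her proposal do to the Gctf output?**

The image count is 120/increment + 1, so it falls from 61 to 25, and each image receives about 4.9 e⁻/Å² instead of 2. She should expect higher confidence scores with roughly the same resolution limits. In untilted lamella images at about 1–9 e⁻/Å², the limit follows local thickness, probably because the spread of defocus through the slab blurs the outer Thon rings.

**How should she pursue 8 Å fits?**

She should plot each face-on image's fitted resolution against the local thickness of its tomogram, keeping scores separate. She can then read off the thickness corresponding to 8 Å and mill to it, or select areas that thin. Because the evidence is correlational, she must check that the thinner lamellae really fit further, comparing doses only at equal thickness.

**What should decide her tilt step?**

Alignment and averaging should decide it. Coarse steps tend to worsen patch tracking and template matching, so 3°, giving 41 images at about 3 e⁻/Å², is a sensible default.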